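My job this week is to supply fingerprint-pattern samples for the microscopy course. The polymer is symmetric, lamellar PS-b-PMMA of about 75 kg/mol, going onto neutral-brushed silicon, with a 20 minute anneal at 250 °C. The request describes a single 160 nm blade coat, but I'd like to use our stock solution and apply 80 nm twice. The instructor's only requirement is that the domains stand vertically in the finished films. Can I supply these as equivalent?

A fingerprint image arises when lamellae stand on edge and expose alternating stripes of the two blocks. What the students see will be the orientation left at the end of the anneal, so I need to consider whether an extra pass changes that.

With cylinders it would. On a neutral surface, PMMA cylinders are random in one 160 nm coat and vertical in two 80 nm coats, while polystyrene cylinders go from vertical to flat. Twenty minutes at 250 °C doesn't remove either difference.

My polymer forms lamellae, though. A double coat can pass through a crisscross structure early on, but after this anneal the lamellae are vertical with either one coat or two. I'm using a neutral substrate and the full heating time, and orientation is all the instructor needs. There's no reason to mix a new solution or make a separate comparison set.

I'll apply the two coats from stock, do my normal thickness check, anneal for the full 20 minutes and hand them over as equivalent to single-coat films.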